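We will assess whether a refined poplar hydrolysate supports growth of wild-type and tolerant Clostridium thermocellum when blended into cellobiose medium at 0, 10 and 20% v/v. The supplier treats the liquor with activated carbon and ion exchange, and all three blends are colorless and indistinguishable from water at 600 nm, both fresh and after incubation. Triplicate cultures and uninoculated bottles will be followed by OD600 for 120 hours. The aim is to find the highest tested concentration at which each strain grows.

The choice of blank depends on whether the medium has color to lose. In brown poplar hydrolysate, either strain may lighten the liquid enough to mask modest growth or give negative readings, and a flat trace then needs a blank from the culture's own supernatant or a separate biomass measurement. That error cannot exceed the medium's own absorbance. These blends have no measurable absorbance at 600 nm, so ordinary uninoculated blanks will be used.

1. Each blend will have its own uninoculated bottles, prepared from the same batch and incubated with the cultures.
2. Bottles will be mixed and sampled immediately after inoculation and at regular intervals through 120 hours. Each sample will be read against its matching blank at the same path length.
3. Samples above the instrument's linear range will be diluted in the matching sterile medium, and their readings will be multiplied by the dilution factor.
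4. The hydrolysate-free cultures will establish that each inoculum was viable. If they fail to grow, that strain's series will be repeated.
5. Each bottle's starting OD will be subtracted from its later values. A condition will be scored as growing when the increase exceeds replicate noise.
6. For each strain, we will report the individual curves, the mean and spread of the largest OD increase, and the highest tested concentration that supported growth. Growth at 20% will be reported as tolerance of at least 20%.

A flat trace with a healthy control will be recorded as "no detectable growth within 120 hours," without additional assays. The period will be stated because inhibited cultures can have longer lags. The conclusions will apply to the refined product only, since refining can remove inhibitors along with color.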